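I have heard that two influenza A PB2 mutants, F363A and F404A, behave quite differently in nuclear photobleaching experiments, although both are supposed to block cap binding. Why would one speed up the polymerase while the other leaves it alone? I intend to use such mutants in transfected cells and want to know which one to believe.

They differ in their association with RNA polymerase II (Pol II). In 293T cells, in at least one strain's polymerase, both assemble properly, but F363A loses most of its serine-5-phosphorylated Pol II and moves around four times faster. F404A matches wild type on both counts.

That loss probably accounts for some of the speed. Depleting Pol II does not even double wild-type mobility, however, so F363A might disturb other PB2 contacts too.

Nor does F404A show that caps are unimportant. It supports full cap-dependent reporter expression in a different strain background. That conflict with its reported defect is unresolved, and it may still bind enough cap in cells.

Purify your wild-type and mutant complexes through tagged PB1 at 42 h, with a mock control. Probe for serine-5-phosphorylated Pol II as well as PB2, since assembly alone misses the defect. Then compare direct cap binding and minigenome expression with wild type. Image a mutant that retains both proteins while losing both activities, and replace any that does not.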